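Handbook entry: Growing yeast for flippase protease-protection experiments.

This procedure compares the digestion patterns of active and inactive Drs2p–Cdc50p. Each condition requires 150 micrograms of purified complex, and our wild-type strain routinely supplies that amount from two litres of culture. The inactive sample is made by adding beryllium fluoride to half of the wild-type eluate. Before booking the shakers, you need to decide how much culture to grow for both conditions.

Grow four litres, budgeting the usual volume for each condition.

1. Use the established yield. Shortfalls become a concern when a flippase is inactivated by mutating its phosphorylated aspartate, as in Drs2p D560N, which sharply lowers expression of both subunits. Here the cells make only wild-type protein, and inhibition comes after purification, so no extra culture or alternative mutant is needed.
2. Purify one batch and divide it evenly, so both samples contain equal amounts of each subunit.
3. Add inhibitor to one half and matching buffer to the other, then digest as usual.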